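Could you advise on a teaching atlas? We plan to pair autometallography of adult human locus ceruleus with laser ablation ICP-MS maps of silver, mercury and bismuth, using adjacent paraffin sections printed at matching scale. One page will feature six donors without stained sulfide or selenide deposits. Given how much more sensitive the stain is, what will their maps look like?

Your page sets a test for a few forms beside a test for all of them. A narrow test can be silent with plenty of material present, simply because its particular cue is missing. Vesicles from mouse B cells show a similar pattern, for unknown reasons: after interleukin-4 alone, blots can miss the marker CD63 while CD9 reveals that vesicles are there. Your stain's cue is a reactive inorganic deposit, which ablation doesn't require, so a "metal-free" caption could well be wrong.

Allow for three or more of the six to show metal, most likely silver, though that estimate rests on little evidence. Chemical form probably counts for more than detection limit, and if controls pass, disagreement needn't mean failed staining. Run both methods before choosing donors, since neither predicts the other, and illustrate all four outcomes. On the double-positive page, caption grains as silver only if removing it with potassium cyanide, under your safety procedures, abolishes staining in an adjacent section.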